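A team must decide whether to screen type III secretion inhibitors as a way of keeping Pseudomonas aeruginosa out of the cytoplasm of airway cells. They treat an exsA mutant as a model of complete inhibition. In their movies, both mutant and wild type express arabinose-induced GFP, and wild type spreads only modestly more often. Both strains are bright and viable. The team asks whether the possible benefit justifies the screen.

**1. Does the modest gap justify dropping the screen?**

It does not. Inducing the GFP plasmid can itself reduce secretion and spread, so the wild-type baseline may already be partly inhibited. The mutant remains vacuolar regardless. The gap may therefore understate what a drug could achieve, and good brightness and viability do not exclude this.

**2. Which comparison should guide the decision?**

The team should film wild type carrying a secretion-promoter GFP reporter without arabinose. Only the mutant, which cannot activate that reporter, should keep inducible GFP and get 1% L-arabinose after extracellular killing. They should then recalculate the difference in the fraction of living invaded cells showing spread. Including induced wild type shows how much the label matters, which is worth checking because the evidence comes from just one background and construct.

**3. Does the new gap predict the benefit across all intracellular bacteria?**

It could overstate it, because the reporter misses vacuolar bacteria whose secretion system stays off. A population-wide estimate needs inside/outside antibody staining in parallel fixed wells.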